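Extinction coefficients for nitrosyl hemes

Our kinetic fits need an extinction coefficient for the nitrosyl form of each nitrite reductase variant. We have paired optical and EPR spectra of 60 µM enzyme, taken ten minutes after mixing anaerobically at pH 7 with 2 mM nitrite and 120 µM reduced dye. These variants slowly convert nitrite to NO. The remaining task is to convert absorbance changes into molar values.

1. Remake the samples, because NO loss drains the dye, and partial occupancy can understate the difference coefficient two- to threefold.
2. After 30 minutes of reduction, add 30 equivalents of diethylamine NONOate from anaerobic alkaline stock. Its NO drives dissociation backward.
3. Keep capped for about another hour, confirming a heme spectral plateau, because variants fill slowly and their timing differs.
4. Record absorbance, freeze anaerobically, and count spins against Cu-EDTA near 100 K without saturation, since full occupancy needs verifying.
5. Divide the dilution-corrected nitrosyl absorbance change by path length and spin concentration.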